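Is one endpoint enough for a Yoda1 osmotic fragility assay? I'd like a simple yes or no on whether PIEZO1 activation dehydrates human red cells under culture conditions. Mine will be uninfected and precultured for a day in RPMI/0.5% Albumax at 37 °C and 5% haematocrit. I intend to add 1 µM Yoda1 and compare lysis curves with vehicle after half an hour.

You would probably conclude "no dehydration" about cells that go on to dehydrate. In your medium the shift takes about 6 hours to appear, although calcium and shape change within minutes.

Half an hour does work for fresh, washed cells in saline containing 2 mM calcium, so run that with 1 µM Yoda1 versus DMSO as your positive control. If you do any functional assay, measure hydration at the same time. For your yes or no, sample at 6 and 24 hours with matched DMSO controls and look for curves displaced toward lower tonicity.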